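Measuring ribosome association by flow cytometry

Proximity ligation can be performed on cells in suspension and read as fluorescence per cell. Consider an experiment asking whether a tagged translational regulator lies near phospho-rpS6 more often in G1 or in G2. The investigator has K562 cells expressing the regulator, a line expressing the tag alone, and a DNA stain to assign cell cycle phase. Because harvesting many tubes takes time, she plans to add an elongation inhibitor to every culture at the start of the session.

Under this schedule, the last tubes could spend an hour in the drug. Stalling ribosomes does not ensure that regulators remain attached, and an association that needs ongoing translation may fade. Prolonged, high-dose cycloheximide can lower the signal while raising eIF2α phosphorylation, which indicates arrested initiation. Emetine can do the same despite being irreversible. Since the change precedes fixation, it affects a cytometer just as it does a microscope.

Stagger the additions so that each culture receives 100 µg/ml cycloheximide for only 15 minutes at 37 °C before fixation. Within each DNA gate, use mean fluorescence to compute retention as (treated − tag-only)/(vehicle − tag-only). Immunoblot matching cultures for the regulator and for the phosphorylated and total forms of eIF2α and rpS6, since changes in either target epitope also shift fluorescence.

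A suitable pretreatment gives retention close to one without raising eIF2α phosphorylation. If either test fails, use less drug, less time or fixation alone. This validation matters because the starting conditions derive from just one protein in another cell line.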